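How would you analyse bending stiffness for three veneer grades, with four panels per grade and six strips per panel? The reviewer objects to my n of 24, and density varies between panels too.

The reviewer is right: your n is four panels per grade. Strips from one panel share veneers, glue application and a press cycle, so they are subsamples. I'd average the six strips in each panel and run a one-way ANOVA on the twelve means, which tests grade on 2 and 9 degrees of freedom. Report Tukey comparisons with 95% confidence intervals. Use modulus of elasticity if thickness varies, since bending rigidity rises with thickness cubed.

A mixed model with grade fixed and panel random gives the same test for balanced data, and is better if strips are missing or you want the variation within and between panels. In R, with lmerTest loaded, use lmer(MOE ~ grade + (1 | panel)), giving all twelve panels unique labels and using Kenward-Roger degrees of freedom. If panels were made in batches containing each grade, add batch as a block.

Keep the unadjusted comparison as your main result, because density may be part of why the grades differ. Then add panel mean density as a covariate, leaving 8 residual degrees of freedom, to ask whether grades differ at equal density. Use one common slope, as twelve panels can't support much more. Plot stiffness against density by grade first: if the density ranges barely overlap, the adjustment is extrapolation and can't separate the two effects. Modulus divided by density is a useful extra when stiffness for weight is what matters.

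In the paper, show the twelve panel means with the strips faintly behind them. You could tell the reviewer, "We reanalysed the data with panel as the experimental unit (n = 4 per grade, six strips per panel) and added a density-adjusted comparison." If significance disappears, report the differences and intervals without claiming that the grades are equivalent. Should you need more precision, make more panels, even with only three or four strips from each.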